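A cell biologist whose lipid-transfer mutant is abundant and correctly located will naturally suppose that everything except transfer still works. With ATG2A, which both bridges membranes and passes lipids between them, such mutants can bridge poorly too. A failed rescue then exaggerates the case for transfer.

An enzymologist deleting a polymerase loop meets similar trouble when the published endpoints include a hinge residue that touches DNA. The loop appears essential until that residue is put back. In both cases two functions overlap physically, and the alteration is less selective than its description.

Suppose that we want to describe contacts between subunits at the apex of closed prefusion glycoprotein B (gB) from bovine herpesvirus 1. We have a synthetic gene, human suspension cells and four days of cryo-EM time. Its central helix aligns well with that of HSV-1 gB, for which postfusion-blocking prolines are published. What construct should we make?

Borrowing a proline would mean disabling a structural element without asking what else it supports. In HSV-1, the overlap lies in the central helix, which must be straight in both closed and postfusion gB. Postfusion folding is the intended casualty, like transfer or the loop, while closure is the accidental one, like bridging or the DNA contact. This probably explains why H516P traps an open, primed intermediate. If the bovine protein behaves similarly, real apex contacts would be missing from our map.

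Make full-length mature wild type first, behind a signal peptide and an N-terminal tag, and extract it in DDM/CHS at pH 8. HSV-1 gB treated this way is about 80% closed, but the bovine fraction must be measured. Spend the first day collecting enough particles to separate straight helices and sealed apices from kinked, cracked ones. If more uniformity is needed, model the counterpart of S392C/A527C, the disulfide that makes HSV-1 gB entirely closed. Introduce it without proline, and accept it only if its apex matches closed wild type.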